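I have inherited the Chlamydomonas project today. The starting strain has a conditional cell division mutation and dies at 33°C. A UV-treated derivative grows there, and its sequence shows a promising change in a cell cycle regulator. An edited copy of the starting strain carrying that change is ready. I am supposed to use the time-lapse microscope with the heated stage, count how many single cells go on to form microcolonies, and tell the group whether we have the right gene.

I should image at 33°C and at half-degree steps below it, down to where the starting strain first manages a few microcolonies. UV will have left other mutations in the derivative, and some may help it survive. My edited cells lack those, so they could be partly repaired and still all die at 33°C. Close to the survival boundary, the same repair should become countable.

I cannot guess that boundary, and I don't know that helpers exist here. I'll locate it with unedited cells, then settle the temperatures before scoring the edit. Each session needs the starting strain, derivative and edited strain together, shifted at the same cell cycle stage for equally long. I'll measure the agar itself, since the stage display could be off by more than my step size.

My readout will be microcolonies divided by cells tracked, compared within each temperature and reported for all. Rescue only in cooler sessions would mean a partial suppressor, which I'd confirm in a second edited line. Before telling anyone it's the wrong gene, I need failure near the boundary and no change when I revert it in the derivative.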